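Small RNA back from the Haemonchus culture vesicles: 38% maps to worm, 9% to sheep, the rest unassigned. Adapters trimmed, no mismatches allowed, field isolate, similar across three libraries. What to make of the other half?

My best bet is that much of it is still worm. Haemonchus is extremely polymorphic, so perfect matching discards many genuine reads from a field isolate. Remap to worm and sheep together with one mismatch (Bowtie -v 1 --best --strata -k 50), then try two for longer reads. Run shuffled reads alongside to gauge chance matches, and keep ties between species as ambiguous.

Next, check what your pipeline calls unassigned. Multimappers and unannotated reads often land there, and nematode vesicles can be rich in repeat-derived siRNAs. Use the whole genome, add rRNA, tRNA and mitochondrial references, and try a second isolate's assembly. Trimming one or two bases from the 3' end will also rescue tailed reads.

The remainder could be bacteria or forage carried over with the worms, or bovine RNA if you used serum. Agreement across libraries doesn't exclude these.

The quickest way to separate them is to plot length and first base, then BLAST the 50 most abundant unassigned sequences. A peak at 22 to 23 nt starting with G suggests worm siRNAs, while a broad spread with bacterial rRNA or tRNA hits suggests carryover. If mycoplasma is among the hits, confirm by PCR on saved medium, since it can survive pen/strep and purify with vesicles. Drop anything under 18 nt.

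If much remains, report it as unassigned, which is common for vesicle libraries. Next time, sequence a medium-only blank and save some worms for genomic DNA.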